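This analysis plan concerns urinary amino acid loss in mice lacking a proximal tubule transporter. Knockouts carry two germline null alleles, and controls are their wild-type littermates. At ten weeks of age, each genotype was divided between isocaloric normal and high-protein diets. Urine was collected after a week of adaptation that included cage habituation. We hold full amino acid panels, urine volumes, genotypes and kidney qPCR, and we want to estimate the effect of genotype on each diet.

A hasty report might dismiss a small genotype effect as the result of sampling before the transporter had cleared. That would misread these animals.

Such an explanation belongs to deletions induced in a kidney that has already made the protein. Tubular cells survive, and a stable transporter can keep working for weeks without its transcript, particularly in cortex. Those designs call for roughly five weeks, a booster and a separate cortical immunoblot. Our knockouts inherited null alleles, so their tubules never contained functional transporter. We will therefore analyze the existing collections without a later cohort or a clearance time course.

For each amino acid, daily excretion will be calculated as concentration multiplied by 24-hour urine volume. We will model log excretion using genotype, diet and their interaction, with the mouse as the experimental unit and litter as a random effect. We will report knockout-to-control ratios with confidence intervals and adjust for testing across the panel. A small effect may reflect spare capacity or lifelong compensation, but it will not be attributed to leftover protein.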